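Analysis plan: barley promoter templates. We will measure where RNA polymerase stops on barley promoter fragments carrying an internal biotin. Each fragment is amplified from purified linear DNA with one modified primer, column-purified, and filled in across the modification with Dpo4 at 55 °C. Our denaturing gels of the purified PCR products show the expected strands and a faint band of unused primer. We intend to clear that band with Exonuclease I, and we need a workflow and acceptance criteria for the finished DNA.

Every fill-in reaction will go through a second column immediately after the 55 °C incubation, before any nuclease is added. Dpo4 still works at 37 °C, where unused primers can pair through short matches. Given dNTPs, it can extend those pairs into duplexes that Exonuclease I cannot digest. The column removes polymerase and nucleotides, so any primers that carry through can no longer be extended.

Eluates will be brought to 1X ThermoPol buffer and receive 0.5 µl of Thermolabile Exonuclease I per 100 µl. After 4 minutes at 37 °C, they will wait on ice until the block reaches 80 °C, then be heated for 1 minute. A final column, washed twice, will be eluted with 10 mM Tris-HCl, pH 8.0.

Because support for this precaution is qualitative, we will examine each batch before and after digestion on native and denaturing gels. Acceptance requires full-length DNA with neither primers nor new short products. Batches with a new band between primer and template will be gel-purified or remade.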